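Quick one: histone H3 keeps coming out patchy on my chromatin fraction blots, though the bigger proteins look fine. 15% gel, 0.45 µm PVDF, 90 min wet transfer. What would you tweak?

Switch to 0.2 µm membrane and shorten the transfer. H3 is only about 15 kDa, so my best bet is that some is passing through your 0.45 µm PVDF. Try 100 V for 45 to 60 minutes in cold Towbin buffer with 20% methanol and no SDS, which helps small proteins bind.

The next suspect is uneven contact or wetting near the bottom of the gel. Activate the whole membrane in methanol, equilibrate the gel for five to ten minutes, roll out bubbles and replace flattened sponges. Stop the run with H3 well clear of the bottom edge.

If the samples are stringy, undigested DNA could also be making loading uneven. Sonicate or treat with Benzonase before boiling. Try just 1 to 2 µg of chromatin protein too, as H3 is abundant enough to exhaust ECL and leave hollow bands.

To tell these apart in one run, put a second membrane behind the first and stain both with Ponceau. Histones on the second mean blow-through, blank spots crossing lanes mean poor contact, and streaky lanes point to DNA. Even histone bands followed by patchy signal implicate detection, so dilute the antibodies and use enough volume to cover the blot.

If the shorter transfer costs you the bigger proteins, give H3 its own lightly loaded gel.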